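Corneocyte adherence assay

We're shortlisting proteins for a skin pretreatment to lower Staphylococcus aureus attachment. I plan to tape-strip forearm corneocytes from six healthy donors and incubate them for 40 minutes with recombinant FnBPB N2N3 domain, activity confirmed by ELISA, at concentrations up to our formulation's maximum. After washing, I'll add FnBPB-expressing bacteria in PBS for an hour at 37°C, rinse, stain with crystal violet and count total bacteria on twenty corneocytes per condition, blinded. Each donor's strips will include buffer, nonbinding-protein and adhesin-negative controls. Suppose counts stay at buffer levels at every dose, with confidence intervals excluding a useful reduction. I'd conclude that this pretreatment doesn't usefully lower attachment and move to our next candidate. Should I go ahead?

A flat dose response could come from an ineffective pretreatment or from an assay unable to show blocking, so those are the possibilities to separate. Inactive protein is unlikely given the ELISA. Binding a purified ligand does not guarantee occupying sites on corneocytes, and the domain might dissociate during the wash or the hour with bacteria. However, a pretreatment has to reach its sites and stay there, so either would be a real shortcoming of the candidate. Underdosing is no objection when you have reached the formulation's maximum.

The bacteria could also attach through other adhesins, such as ClfB, or outcompete a soluble domain through multivalent binding. Your adhesin-negative control shows how much attachment depends on FnBPB on each donor's cells. If that share is large, the protein failed to block it, and if it is small, there was little for FnBPB blockade to achieve. Counting on corneocytes keeps bacteria stuck to bare tape out of the result.

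A subtler possibility is that treated corneocytes gain binding sites that buffer-treated ones lack. Bound N2N3 might associate with FnBPB on the bacteria, recruiting some cells while blocking others. Such self-association is generally favoured by zinc, which PBS does not supply. Even if it occurred, it would only undermine a claim that the domain fails to block its ligand. Your decision concerns total attachment, and a protein that recruits as many bacteria as it excludes has not lowered that. Diseased skin may present different ligands, but healthy forearm cells are reasonable for the screen you describe.

I would go ahead as planned. With intervals excluding a useful reduction across the usable dose range, I am fairly confident that the risk of discarding a worthwhile pretreatment is low. Your conclusion matches what the assay measures, and moving to the next candidate would be justified.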